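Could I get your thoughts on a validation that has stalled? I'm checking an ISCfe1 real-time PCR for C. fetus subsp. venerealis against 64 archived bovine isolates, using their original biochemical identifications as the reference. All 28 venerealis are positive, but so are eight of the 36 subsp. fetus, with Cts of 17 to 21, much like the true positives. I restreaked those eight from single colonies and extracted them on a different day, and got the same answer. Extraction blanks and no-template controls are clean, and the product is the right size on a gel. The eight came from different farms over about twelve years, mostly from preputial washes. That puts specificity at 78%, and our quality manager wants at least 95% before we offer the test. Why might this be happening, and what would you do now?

My best bet is that most of the eight really are venerealis and the original identifications are wrong. Traditional biochemistry calls anything growing on 1% glycine subsp. fetus, but venerealis, including biovar intermedius, can tolerate up to 1.1%, and results shift with inoculum and medium. Their preputial origin fits, and strong Cts from purified colonies with clean blanks make contamination very unlikely.

The next possibility is true subsp. fetus carrying ISCfe1, since it is a mobile element. Less likely is another species, as the target can occur in C. hyointestinalis.

I'd send all eight for whole genome sequencing, with about five concordant isolates of each subspecies, or all 64 if affordable. Ask for species confirmation, a core genome SNP tree including published reference genomes, and an ISCfe1 search. If the eight fall in the venerealis lineage, your reference was wrong. If they fall among subsp. fetus, the false positives are real, and the assay becomes a screen needing confirmation. If they are another species, add a C. fetus target such as nahE.

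Meanwhile, check the species by MALDI-TOF or nahE PCR, and repeat glycine as a series, say 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Run it blind, in duplicate, using a McFarland 1 suspension and genetically typed fetus, venerealis and intermedius controls. Require growth above 1.1% to call subsp. fetus. That cutoff isn't firmly established, so check that it separates the controls on your medium. Add H2S testing in cysteine medium, because biovar intermedius is positive and easily mistaken for subsp. fetus. Growth stopping at or below 1.1% would point to misidentification within a week, although growth above it wouldn't settle it. If genomes are out of reach, ask a reference laboratory for AFLP or MLST, bearing in mind that ST4 supports venerealis without proving it.

Agree the revised reference standard with your quality manager first, and apply it to the whole panel for the final figure, since reclassifying only discordant isolates flatters the assay. Keep the 78% in the report as agreement with historical biochemistry. Also ask whether 95% means the estimate or its lower confidence limit. Even 28 out of 28 gives a lower limit of about 88%, and clearing 95% takes about 72 negatives, all correct.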